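VSV-G-pseudotyped lentiviral vector grown in HEK293T cells with serum forms clusters. In dynamic light scattering (DLS), expect a peak near 400-500 nm, although single virions measure roughly 100 nm or less. Assuming single particles can lead you to dismiss vector as debris or filter it away: in harvest diluted with PBS, a 0.2 µm filter removes the peak and about half the p24 capsid protein.

Clusters occur in clarified harvest and ultracentrifuged vector, in ordinary DMEM, and in calcium-free PBS from pH 4.5 to 7.4. They persist when serum protein is scarce relative to virus, so dilution in plain buffer does not disperse them. Glycans contribute to the sticking, though whether these belong to VSV-G is not established.

To disperse harvest, dilute it tenfold in calcium-free PBS and bring fetal bovine serum (FBS) to 10% v/v. This essentially removes the large peak, and the freshly dispersed particles pass a 0.2 µm filter. A twofold dilution with 10% FBS only reduces the peak. In ultracentrifuged vector, 10% FBS cuts its intensity relative to the free-particle peak about twentyfold or more. However, harvest diluted with serum transduces HEK293T cells severalfold less than harvest diluted without it.

Keep the pH below 7.4 and measure promptly. In serum-containing medium that turns alkaline, a calcium-dependent peak near 200 nm replaces the others within hours. EDTA prevents it, and virus-free medium also aggregates with calcium. Match serum, pH, calcium and standing time between batches, especially since p24 readings also vary with the diluent.

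For never-frozen, serum-free, chromatographically purified or stabilized vector, clustering is not established, so let the comparison below decide. If there is no large peak without added serum, proceed as usual. If one persists despite serum, dilute further while keeping FBS at 10%, then try pull-down with anti-VSV-G antibody and protein A/G beads, alongside a beads-only control, before calling it virus or debris.

To assess a batch, dilute aliquots tenfold in prefiltered PBS with and without 10% FBS. Measure both, with matching blanks, before and after 0.2 µm filtration, holding attenuation and measurement position fixed. Serum scatters light too, so confirm dispersal by checking that the signal above the blank survives filtration. When serum removes the large peak and that signal survives, treat the peak as clustered vector. Size your sample unfiltered to see its actual state. If you need 0.2 µm filtration and can tolerate serum, disperse the sample first and check recovery afterward.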